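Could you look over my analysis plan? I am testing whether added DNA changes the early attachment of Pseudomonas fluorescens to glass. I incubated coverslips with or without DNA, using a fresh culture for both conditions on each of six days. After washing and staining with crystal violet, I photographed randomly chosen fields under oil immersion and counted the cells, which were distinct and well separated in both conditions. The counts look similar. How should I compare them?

Ethanol can release different shares of bound crystal violet from differently treated biofilms, so matching extracts need not mean matching staining. That matters when attachment is inferred from an extract's absorbance, and it calls for a second elution of the same vessels with 10% acetic acid. Your numbers, however, are counts of cells still on the glass. They do not depend on recovering dye, so you can proceed with the ordinary analysis.

Average the fields from each coverslip and divide by the field area to obtain cells per square millimeter. For each day, subtract the control value from the DNA value. The independent cultures are your replicates, since fields on one coverslip are only subsamples.

Plot the six differences. If they show no strong skew or outliers, calculate a paired 95% confidence interval as their mean plus or minus 2.57 times their standard error. If that interval excludes changes large enough to matter, report that DNA had no meaningful effect on early attachment under these conditions. Otherwise, report the range of effects that remains plausible.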